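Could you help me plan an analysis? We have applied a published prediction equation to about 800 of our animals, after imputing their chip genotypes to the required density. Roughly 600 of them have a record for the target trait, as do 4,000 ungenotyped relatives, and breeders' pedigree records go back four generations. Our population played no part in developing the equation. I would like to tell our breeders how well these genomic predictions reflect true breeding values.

Run a two-trait pedigree REML analysis of prediction and phenotype, and take their genetic correlation as accuracy. Above all, estimate both residual variances and, since 600 animals have both observations, the residual covariance.

Although marker sums seem completely heritable, imputation and pedigree errors can pull their estimated heritability below one half. In theory, forcing their residual to zero deflates accuracy, while dropping a positive residual covariance inflates it. Try that restricted version only to gauge sensitivity. Quote the prediction's heritability and all standard errors, expecting accuracy to be imprecise with so few phenotypes.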